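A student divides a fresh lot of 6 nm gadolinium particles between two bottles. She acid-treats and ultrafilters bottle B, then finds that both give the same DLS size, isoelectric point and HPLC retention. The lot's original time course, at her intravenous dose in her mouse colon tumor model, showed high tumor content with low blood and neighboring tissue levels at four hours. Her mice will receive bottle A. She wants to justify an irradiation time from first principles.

Keep the four-hour interval. Dose enhancement rises with local metal content, so irradiation should come when tumor content is high and blood content is low. Blood content depends on renal filtration, which falls steeply around 6–8 nm. It follows that processing which removes small particles could delay the window without visibly changing DLS results. Such material needs Taylor dispersion sizing and its own time course.

Bottle A was never reprocessed. It holds the very particles that produced the existing curves, so those curves apply and she can proceed.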